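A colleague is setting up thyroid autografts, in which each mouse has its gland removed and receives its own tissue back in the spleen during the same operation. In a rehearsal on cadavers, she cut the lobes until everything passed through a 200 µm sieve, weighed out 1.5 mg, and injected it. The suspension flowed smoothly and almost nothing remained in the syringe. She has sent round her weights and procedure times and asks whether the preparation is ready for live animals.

The sieve should come out of this protocol. It guarantees pieces of about 0.2 mm or less, which are likely to be gone in a month even when the full mass is delivered. Pieces of 0.5–0.7 mm generally persist with their follicles intact.

Small fragments may seem safer from hypoxia, but splenic grafts are perfused again after roughly two days. Meanwhile, each extra cut injures follicles and their capillaries, and a tiny fragment has hardly any protected interior. That is the likely reason for the loss, though it remains untested.

She should divide each lobe into about three and trim the pieces to 0.7 mm against a scale. The same 1.5 mg, now about four to eight pieces, goes into 75–100 µL of 0.75% hyaluronic acid. A 20G needle will deliver them because they compress through its 0.6 mm bore. Should the first animals bleed, she can step down to 0.5 mm and 23G.

Experience elsewhere is mixed, so she should examine serial sections from a few recipients at four weeks before adopting the procedure.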